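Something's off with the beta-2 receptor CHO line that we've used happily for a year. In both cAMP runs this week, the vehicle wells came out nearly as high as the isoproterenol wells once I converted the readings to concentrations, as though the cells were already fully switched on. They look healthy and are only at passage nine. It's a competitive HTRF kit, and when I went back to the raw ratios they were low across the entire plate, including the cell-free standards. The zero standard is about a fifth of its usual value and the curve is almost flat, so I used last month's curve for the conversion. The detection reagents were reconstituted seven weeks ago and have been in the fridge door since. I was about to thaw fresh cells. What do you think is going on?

Your detection reagents have most likely gone off, so hold off thawing cells. The standards contain no cells, yet their signal has collapsed too. In a competitive assay, a low ratio means high cAMP, so reading a failed plate against last month's curve makes every well look fully stimulated. Seven weeks in a fridge door is well beyond the usual storage advice for reconstituted conjugates.

The quickest check is a cell-free plate. Reconstitute fresh donor and acceptor, then compare old and new pairs using the zero standard, a freshly prepared top standard and a control without acceptor. Read after the usual incubation, typically an hour at room temperature. If the new pair restores your normal zero and assay window, you have your answer.

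If fresh reagents also fail, check the reader next, especially if it is shared. Compare the separate 620 and 665 nm counts with a good run, and confirm that the optical module, delay, integration time, gain and plate type haven't changed. Reading the same plate on another HTRF reader will settle that quickly. If it is flat on both, check the conjugate dilutions and that you used the kit's lysis and detection buffer, then try new buffer in case it has been contaminated with cAMP standard. After that, ask the supplier for another lot.

Both of this week's runs need repeating, because no conversion can recover concentrations from an almost flat curve. Once the standards work, run your current cells with vehicle, an isoproterenol series and 10 µM forskolin. I'd only thaw another vial if basal cAMP is still high against a good curve at your usual cell number and IBMX concentration.

Freeze the new reagents in single-use aliquots as the insert directs, and run standards on every plate. It's also worth logging the raw zero-standard ratio each time, since a downward drift will warn you before you lose another experiment.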